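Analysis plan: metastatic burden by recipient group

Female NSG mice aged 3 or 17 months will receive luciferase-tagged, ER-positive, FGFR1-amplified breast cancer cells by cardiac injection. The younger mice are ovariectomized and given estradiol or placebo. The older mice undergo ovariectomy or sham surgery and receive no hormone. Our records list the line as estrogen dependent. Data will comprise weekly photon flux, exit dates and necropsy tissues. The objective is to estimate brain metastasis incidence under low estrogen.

These signals arise from cells and host together: aged mice can sustain cranial and extracranial metastases without estradiol, ovaries or not, although the same cells grow poorly in young unsupplemented mice. Neither older group will therefore serve as a negative control. We will anticipate body disease in most or all, analyze head and body flux separately against tumor-free background, and verify sites in tissue. Euthanasia for systemic burden will be reported separately from age-related death, since both truncate brain follow-up. Because supporting evidence is limited, an age-matched pilot will check these assumptions.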